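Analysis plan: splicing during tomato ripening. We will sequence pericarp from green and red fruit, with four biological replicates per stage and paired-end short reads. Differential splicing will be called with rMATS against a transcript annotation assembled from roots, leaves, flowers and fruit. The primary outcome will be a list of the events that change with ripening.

Isoforms unexpressed in pericarp still generate rMATS candidates and may add both real and false calls here. If the false ones draw on reads from expressed isoforms, that would explain why strict P cutoffs let some through. We will therefore rerun the same alignments using only isoforms expressed at either stage, match events by coordinates, and inspect split reads at every defining junction of about 20 significant calls unique to the full annotation. If these extras are rare or well supported, the full run will stand. Otherwise we will use EventPointer BAM, which makes fewer false calls under surplus annotation.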